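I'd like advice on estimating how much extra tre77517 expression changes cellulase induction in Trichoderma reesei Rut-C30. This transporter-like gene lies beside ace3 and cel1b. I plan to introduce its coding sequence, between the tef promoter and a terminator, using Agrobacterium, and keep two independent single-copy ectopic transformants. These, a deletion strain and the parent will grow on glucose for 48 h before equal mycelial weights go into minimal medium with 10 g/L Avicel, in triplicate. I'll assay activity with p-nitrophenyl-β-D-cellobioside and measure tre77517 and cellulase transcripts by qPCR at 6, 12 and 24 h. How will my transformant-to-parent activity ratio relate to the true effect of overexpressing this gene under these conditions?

I picture a transformant hypha growing for 48 hours on glucose, with tef already driving extra tre77517. Are ace3 and cel1b being pushed up too? That would matter, since ACE3 activates cellulase genes. But the cassette carries only the tre77517 coding sequence and sits elsewhere in the genome, so the native neighbours gain neither copies nor a new promoter. If they respond to the extra protein, that is part of the effect I want to measure. An insertion could disturb its own surroundings, but two independent insertions are unlikely to do so in the same way.

Next the hypha moves into Avicel and goes hungry until its basal enzymes release soluble inducers. Is it still overexpressing? Output from tef may dip as growth slows, but the promoter is strong and the cell arrives with protein already made. The excess would have to largely disappear to spoil the comparison, which seems unlikely, and the tre77517 qPCR will track it at the transcript level. The parent experiences the same transfer at the same starting biomass. Cellulase transcripts then rise ahead of secreted enzyme, so activity at 6 hours may be too near the blank for a useful ratio.

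I expect your transformant-to-parent ratio to approximate the true effect of overexpression under these conditions, without systematic inflation from the neighbouring genes. I would rely mostly on the 12 and 24 hour activities, with both transformants agreeing and showing raised tre77517 transcript.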